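Can a measurement be highly repeatable and still count the wrong thing? Virologists often recognise infected cells by a fluorescent protein that the virus carries. When the virus fuses and kills those cells, the light fades, and the worst affected can be recorded as uninfected in every replicate.

Cancer researchers, meanwhile, let software count cells by their stained nuclei. After a large dose of the compound FDI-6, many cells show no nuclear stain, for reasons nobody knows, and vanish from the tally while remaining in the culture. Both counts rely on a signal that the experiment itself can extinguish.

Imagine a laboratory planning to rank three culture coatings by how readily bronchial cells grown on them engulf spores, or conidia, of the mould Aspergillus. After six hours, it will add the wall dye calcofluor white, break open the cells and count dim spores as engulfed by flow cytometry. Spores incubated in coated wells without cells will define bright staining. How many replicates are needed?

This count also rests on a missing signal from something alive, and stress can remove a signal as effectively as concealment can. The bronchial cells now occupy the place of the virus or drug. They suppress the spores' metabolism from outside, probably leaving less stainable wall by halting germination. The resemblance is one of pattern, and does not show that the spores die. Uptake will be overstated, and the winning coating might merely be the one whose cells suppress spores best.

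Replication cannot fix this, since external spores can stain weakly in coculture while cell-free controls stay bright. The laboratory should label every spore beforehand, fix the cultures and outline cell membranes with fluorescent wheat germ agglutinin (5 µg/mL for 30 minutes). Confocal images through the cells' full depth then reveal which spores are completely enclosed. For each coating, it should score 100–200 cell-associated spores per well, in three wells in each of three independent experiments.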